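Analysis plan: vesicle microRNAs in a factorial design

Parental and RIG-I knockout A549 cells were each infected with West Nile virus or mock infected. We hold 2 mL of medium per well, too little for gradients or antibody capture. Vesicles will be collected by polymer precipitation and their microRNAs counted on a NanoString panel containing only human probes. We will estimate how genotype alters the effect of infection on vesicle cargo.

Virions would co-precipitate, and human probes would count any matching host RNA they carry. We will therefore exploit their being more heat-sensitive than vesicles. All clarified media, including mocks, will receive RNase A (1 U/mL, no detergent), then 1 hour at 56°C. After centrifugation (3,000 × g, 15 minutes, 4°C), we will precipitate the supernatant. The enzyme is essential because heating alone abolishes infectivity but leaves traces of viral RNA. As validation is limited, a pilot must first show negative plaque assays, negative viral RT-PCR and surviving RNA-containing vesicles.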